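Dear student,

Growth-inhibition assays are meant to rank vaccines by how well rabbits' antibodies stop a parasite. Stored samples can give much the same potency on retesting, while fresh rabbits given the identical vaccine give a different one, for unknown reasons. Remeasuring cannot reveal uncertainty in something that was chosen only once.

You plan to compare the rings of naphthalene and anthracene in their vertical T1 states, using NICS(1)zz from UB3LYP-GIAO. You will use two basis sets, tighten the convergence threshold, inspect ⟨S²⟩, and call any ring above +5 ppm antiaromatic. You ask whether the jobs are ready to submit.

Your reruns resemble those retests, with the functional as your single batch of rabbits, so they can all agree on a wrong label. Expect anthracene's outer rings to clear your threshold, although CASSCF finds them nonaromatic. The immunologist's cure is a concurrent control group, but your calculation is deterministic, and you need a different method.

In these small acenes, UB3LYP makes T1 about 10–30 ppm too antiaromatic compared with full π-space CASSCF. The cause is unknown, and a clean ⟨S²⟩ is no protection. Before submitting, switch to CASSCF-GIAO with 6-311G(d) and every valence π electron and orbital active, which is feasible for both molecules. Failing that, run UHF beside UB3LYP with matching geometry and basis, because it usually errs in reverse. Keep the labels on which they agree, and report both numbers wherever they split.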